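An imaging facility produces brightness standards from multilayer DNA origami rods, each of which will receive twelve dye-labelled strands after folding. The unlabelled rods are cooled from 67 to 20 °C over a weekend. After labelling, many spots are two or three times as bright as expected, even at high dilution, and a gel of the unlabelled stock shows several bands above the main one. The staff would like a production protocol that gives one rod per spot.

Brightness in whole multiples, together with slower bands before labelling, suggests that rods are joining during preparation. Consider what the weekend ramp does to them.

Above the folding window, staples do not bind stably. Within it, often a span of only several degrees and sometimes above 60 °C, rods can form in 1–4 hours. Below it, there is little left to fold, but warm rods keep meeting. Multimers would then accumulate roughly as association rate × time. Slowing the whole ramp mostly lengthens this last stage, so the aim is to find where folding ends and stop there.

Light scattering supplies that information. A particle's contribution grows approximately with its mass squared. Staples are tiny and add little, whereas a scaffold gains about its own mass in folding. Expect a rise of very roughly two- to threefold.

1. Load unlabelled folding mixture into a temperature-controlled fluorometer, with excitation and detection matched near 350 nm and any offset corrected. A static scattering instrument also works, using about 20 µL.
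2. Denature at 65–67 °C, watching for early spikes from bubbles.
3. Lower the temperature by 1 °C at a time, recording for about 30 minutes each. The large rises define the window. A melting curve would read too high, and a fast scan too low.
4. Set dwells from the plateau times, using 10–30 minutes for fast steps and about an hour for those still rising.
5. For production, hold at 67 °C for 15 minutes, step through the window, and cool quickly to 4 °C.
6. Since joined rods also raise scattering, inspect the gel's leading band, slower bands and wells, and image extracted monomers.

If rods are incomplete, adjust the window or its dwells. If multimers persist, remove remaining warm time below it. The benefit is known only qualitatively, for few designs, so compare spot brightness with a weekend batch before switching.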